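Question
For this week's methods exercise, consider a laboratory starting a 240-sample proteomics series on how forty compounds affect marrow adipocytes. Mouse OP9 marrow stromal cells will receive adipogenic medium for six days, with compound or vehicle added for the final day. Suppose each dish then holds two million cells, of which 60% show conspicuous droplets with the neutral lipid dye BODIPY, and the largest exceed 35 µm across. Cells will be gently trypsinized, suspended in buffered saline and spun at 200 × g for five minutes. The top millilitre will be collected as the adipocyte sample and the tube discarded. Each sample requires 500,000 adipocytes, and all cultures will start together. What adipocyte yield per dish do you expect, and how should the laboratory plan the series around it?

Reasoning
Sixty percent of two million is 1.2 million, so the laboratory needs about 42% recovery. That sounds comfortable, but the count describes cells that stain, while the harvest selects cells that float. I need to know how far those populations overlap.

Triglyceride has a density near 0.91 g/mL, the rest of a cell about 1.06, and saline about 1.005. A cell therefore rises only when lipid exceeds 0.055 divided by 0.15, or roughly 37% of its volume. A cell 25 µm across holds about 8,200 cubic micrometres and needs 3,000 of lipid. Twenty droplets of 5 µm would look spectacular with BODIPY, yet total only 1,300. That cell sinks.

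Does the 35 µm figure rescue the estimate? If it describes cells, one that size needs the equivalent of a 25 µm droplet. If it describes droplets, those cells probably float. Either way, it concerns the extreme of the distribution. My general knowledge of OP9 cells is that after six days most have multiple small droplets and considerable cytoplasm, unlike mature adipocytes from tissue.

Perhaps spin time matters, but a density difference of only 0.01 g/mL moves a 25 µm cell about 4 cm per minute at 200 × g. Five minutes is ample, and spinning longer cannot reverse the direction. Gentle trypsinization may break a few large cells, which is minor beside most adipocytes entering the discarded pellet. Pooling dishes would raise the count but retain only the fattest cells, and any compound that changes lipid content would change which cells get sampled.

I expect well under 500,000 adipocytes in the top millilitre, probably tens of thousands and possibly almost none. I am fairly confident of the shortfall, though the exact number is a guess.

The laboratory should hold the 240 cultures and first take a few dishes through the harvest, counting stained cells in the top layer, middle and pellet. It should plan on replacing saline flotation with gentle, wide-nozzle sorting of BODIPY-positive cells from the whole suspension, and set the dishes per sample from the sorted yield in that pilot.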